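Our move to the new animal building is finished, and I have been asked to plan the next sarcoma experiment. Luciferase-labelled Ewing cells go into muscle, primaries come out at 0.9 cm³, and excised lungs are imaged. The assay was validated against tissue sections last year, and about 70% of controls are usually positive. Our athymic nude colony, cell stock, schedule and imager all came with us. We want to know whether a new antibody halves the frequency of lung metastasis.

Before borrowing that 70%, I should ask whether anything has made the deposits harder to see. That can happen with a different host strain. Cells that produce bright lungs in athymic nudes may form only microscopic, dark deposits in BALB/c nudes, with no evident change in how many mice are affected. Such a study needs scoring and powering on histology. Laboratories differ on this, so anyone switching hosts should compare images with sections for themselves.

We have changed only our address. The colony, cells, timing and instrument are those for which imaging was validated, so I will keep ex vivo luminescence as the primary endpoint and skip a new strain pilot.

A standard comparison of two proportions, 70% against 35%, needs about 31 evaluable mice per arm for 80% power at two-sided 5% significance. I will add our usual allowance for failed engraftment and surgical losses, randomize the animals, and resect at the established volume. Someone blind to treatment will score the lungs against our existing threshold.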